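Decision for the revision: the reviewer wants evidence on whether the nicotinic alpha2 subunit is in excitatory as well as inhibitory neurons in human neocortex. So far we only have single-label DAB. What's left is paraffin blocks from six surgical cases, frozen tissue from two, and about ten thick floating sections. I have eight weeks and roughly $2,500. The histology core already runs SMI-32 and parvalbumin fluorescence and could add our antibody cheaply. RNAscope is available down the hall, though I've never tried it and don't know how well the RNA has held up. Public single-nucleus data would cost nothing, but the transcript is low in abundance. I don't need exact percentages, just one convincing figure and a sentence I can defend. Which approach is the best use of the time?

I'd use RNAscope on the paraffin cases, with CHRNA2, SLC17A7 and GAD1 in one fluorescent multiplex. It identifies both classes independently of your antibody, whereas SMI-32 and parvalbumin each mark only a subset. Get a quote now and ask to share your neighbors' reagents, since a full kit plus probes could exhaust the budget.

In the first two weeks, run positive controls (including the low-expression POLR2A) and negative dapB on all six blocks. Meanwhile, check the Allen human cortex single-nucleus data to choose layers, remembering that zeros may be dropout. Spend weeks three to six on the best three or four cases, leaving two for analysis. If the paraffin RNA fails, use the frozen pair.

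Lipofuscin is the main trap, so put CHRNA2 in far red, image an empty channel, and set your positivity threshold against dapB before scoring. Show both cell classes, controls and counts per case.

If the results support it, write, "CHRNA2 mRNA was detected in both SLC17A7-positive and GAD1-positive neurons in each case examined." If only interneurons label, report that it was not detected above background in excitatory cells, which also answers the reviewer.

Save the floating sections for the core's double labeling if RNA fails throughout, and then claim only immunoreactivity in those subsets, because nicotinic subunit antibodies are often nonspecific. SMI-32 may also label some large multipolar interneurons, so before calling a few double-labeled cells excitatory, require a pyramidal soma with an apical dendrite and confirm alpha2 overlap with neurogranin or CaMKIIα.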